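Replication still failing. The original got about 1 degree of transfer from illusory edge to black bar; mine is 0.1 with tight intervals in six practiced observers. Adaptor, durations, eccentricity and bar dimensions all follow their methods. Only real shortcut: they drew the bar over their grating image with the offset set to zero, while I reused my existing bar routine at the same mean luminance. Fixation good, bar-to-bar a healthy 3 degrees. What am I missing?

My best bet is your shortcut. With the offset at zero, the illusory edge disappears but the grating remains, so their observers judged a bar on stripes, while yours presumably judge it on a uniform field. Matching mean luminance doesn't make those tests equivalent. Their background stays much the same from adaptation to test, whereas yours changes abruptly, and that mismatch can all but erase transfer from an illusory edge. Stripes also make the bar less salient, and weaker tests tend to show larger aftereffects. Your bar-to-bar result shows that the task works, but it wouldn't reveal either problem, since its adaptor and test presumably share a background.

Draw the bar over the zero-offset grating, matching their line orientation, width, spacing, contrast, phase, aperture and whatever filled the gap before the test. Then run both backgrounds in the same observers, in counterbalanced blocks. Use both adaptor tilts and take half the difference between the null points for each background, since the stripes can bias apparent orientation by themselves. Check that the original defined its effect the same way, as reporting the full difference would double it. With intervals as tight as yours, a session or two each should separate 0.1 from 1 degree.

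If the effect returns, check whether the stripes flatten the psychometric function, and try a low-contrast bar on the uniform field. Recovery there would favor test strength, while an effect confined to the grating would favor context. To rule out intersections, stop the stripes short of the bar (a 0.5 degree clear strip suits a 0.1 degree bar), jittering their ends by up to 0.3 degrees so they form no contour. Also inspect the zero-offset image for a seam where the halves meet, because a residual edge would mean their test wasn't purely a luminance bar.

If both backgrounds give 0.1, measure illusory-to-illusory adaptation. A weak result there points to the adaptor, so check that the line ends align cleanly and that the edge looks vivid at your eccentricity. A strong result means the failure is specific to transfer, and I'd ask the authors for their code or actual frames. If those also give nothing, you have a well-controlled nonreplication worth reporting, bearing in mind that transfer from illusory to real contours is often much weaker than bar-to-bar, even with matched backgrounds.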